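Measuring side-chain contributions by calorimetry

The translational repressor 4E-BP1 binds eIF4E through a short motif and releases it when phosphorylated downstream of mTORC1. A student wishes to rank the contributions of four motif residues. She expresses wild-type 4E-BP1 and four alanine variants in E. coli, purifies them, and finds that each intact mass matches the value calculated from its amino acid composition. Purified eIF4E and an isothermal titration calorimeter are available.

Compare each variant directly with wild type, using the five proteins already prepared. In cells, a substitution can weaken binding indirectly by raising inhibitory phosphorylation, and each mutant must then also be tested on an unphosphorylatable background. Here the masses show that the proteins carry no phosphate, and the calorimeter contains no kinase. Additional backgrounds are unnecessary.

Dialyse all the proteins against the same buffer and determine their concentrations carefully. Titrate each 4E-BP1 preparation into the same batch of eIF4E at a fixed temperature, subtract heats of dilution, and fit the dissociation constant, enthalpy and stoichiometry. Repeat each titration. If the wild-type transition is too steep to fit, lower the concentrations or use a displacement titration.

Rank the substitutions by ΔΔG = RT ln(Kd,mutant / Kd,wild type). At 25 °C, tenfold weaker binding corresponds to about 5.7 kJ/mol. A large positive value identifies a side chain that matters for binding, either by touching eIF4E or by favouring the bound conformation. A structure of the complex helps to distinguish these roles.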